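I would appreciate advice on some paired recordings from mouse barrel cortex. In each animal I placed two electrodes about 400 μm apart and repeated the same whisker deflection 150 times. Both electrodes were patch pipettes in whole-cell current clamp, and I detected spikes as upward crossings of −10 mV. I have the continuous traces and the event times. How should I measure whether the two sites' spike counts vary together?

An ordinary correlation of the counts will do. Threshold detection is a concern with extracellular arrays, where spikes stand only modestly above the background and a shared fluctuation can register as an event on several electrodes. Those voltages should be whitened across channels first. Your recordings are whole-cell, however. Each action potential is tens of millivolts tall and belongs to the patched neuron, and extracellular background is far too small to imitate one. Shared synaptic input that makes both cells fire is part of the biology you want to measure.

Keep your threshold, choose one response window after the deflection, and count each cell's spikes in it on every repeat. Exclude stretches in which the recording deteriorated, using criteria set beforehand. For each pair, calculate r = cov(n₁, n₂)/(s₁s₂), where n is the count and s is its standard deviation across trials. Bootstrap the trials for a confidence interval.

Plot counts against trial number to catch gradual changes in excitability. Give firing rates alongside r, because sparse firing tends to yield smaller correlations.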